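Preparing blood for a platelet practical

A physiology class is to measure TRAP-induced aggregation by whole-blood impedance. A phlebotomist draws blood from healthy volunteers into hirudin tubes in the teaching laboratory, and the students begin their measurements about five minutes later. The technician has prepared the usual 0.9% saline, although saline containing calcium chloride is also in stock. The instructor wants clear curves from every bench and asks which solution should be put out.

Put out the usual saline and proceed. Timing can reverse the choice of diluent when blood is citrated: calcium improves rested samples, but at five minutes its TRAP response is down by around 30%, and plain saline appears better. These tubes contain hirudin, which leaves the blood's own calcium available, so there is none to replace and that choice does not arise. Hirudin with saline generally responds strongly, with only a small early shortfall. Students should warm equal volumes of blood and saline together for three minutes at 37 °C, add TRAP-6 to 32 µM, and record for six minutes.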